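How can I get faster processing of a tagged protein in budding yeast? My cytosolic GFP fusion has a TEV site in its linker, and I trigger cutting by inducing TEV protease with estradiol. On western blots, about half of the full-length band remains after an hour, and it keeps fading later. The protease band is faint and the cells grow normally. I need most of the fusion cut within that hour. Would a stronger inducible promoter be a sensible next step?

A hasty answer would borrow a warning from auxin degrons and tell you to lower expression, which would probably slow your cutting further.

That warning applies to the receptor OsTIR1(F74G). Driving it from the very strong TDH3 promoter can leave more target, and cause more untreated loss, than using ADH1. The suspected reason, still unproven, is that the receptor must connect the target to a ubiquitin ligase, and an excess occupies the two separately.

Your enzyme is TEV protease, which binds and cuts the site itself. It has no second partner to recruit, so that problem does not arise. A faint protease band and steadily continuing cleavage are consistent with too little enzyme.

Go ahead with the stronger inducible promoter. Sample before induction and at 15, 30 and 60 minutes, then calculate the fraction cleaved as cut product divided by the sum of cut and full-length protein, provided the product is stable. Check for cutting in uninduced cells, and confirm that growth remains normal.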